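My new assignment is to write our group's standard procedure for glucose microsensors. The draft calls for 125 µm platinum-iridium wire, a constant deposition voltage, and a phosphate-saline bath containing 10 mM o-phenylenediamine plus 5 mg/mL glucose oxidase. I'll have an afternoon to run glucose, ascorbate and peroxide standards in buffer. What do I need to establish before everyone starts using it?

The monomer concentration needs my attention first. At 10 mM I should expect around 50 times less glucose sensitivity than at 300 mM. I wouldn't notice from ascorbate exclusion, since either film stops upwards of 99%.

Other groups don't all get the same result, so I'll verify the direction here. I'll make several sensors at each level from the same enzyme stock, all grown for 15 minutes at +0.7 V versus saturated calomel. Each gets two scores: its glucose slope, and its current for 1 mM ascorbate divided by that for 1 mM glucose.

If one set is feeble, I'll divide each sensor's glucose slope by its peroxide slope. Even good ones reach only about 2%, so I must compare sets. A lower value in the feeble set points to the enzyme layer, while a similar one points to peroxide detection. That wouldn't tell me whether enzyme is missing or merely buried.

I'll write 300 mM into the procedure if it clearly improves sensitivity and lowers relative ascorbate interference. Failing that, the draft's 10 mM stays.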